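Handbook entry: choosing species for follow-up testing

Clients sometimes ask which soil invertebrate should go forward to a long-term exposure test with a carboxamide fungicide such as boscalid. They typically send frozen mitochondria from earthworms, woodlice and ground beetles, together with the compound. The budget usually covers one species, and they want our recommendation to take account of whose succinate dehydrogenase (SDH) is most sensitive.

Sensitivity rankings come from titrations in which fungicide and quinone compete, so the usual added decylubiquinone can distort the order.

1. Match uninhibited SDH activities, because activity affects IC50.
2. Titrate succinate:cytochrome c reductase at 550 nm, with cyanide to prevent reoxidation. Add no quinone, since the membranes supply it.
3. Repeat with 20 mM glycerol-3-phosphate instead, which bypasses SDH but shares native quinone and complex III. A much higher IC50 confirms SDH as the target.
4. Shortlist by lowest confirmed IC50, then consider uptake and metabolism, which also govern toxicity.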